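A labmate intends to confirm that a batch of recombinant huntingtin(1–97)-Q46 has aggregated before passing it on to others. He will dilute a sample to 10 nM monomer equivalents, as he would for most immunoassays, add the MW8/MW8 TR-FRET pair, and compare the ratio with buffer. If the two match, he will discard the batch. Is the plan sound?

No, he would discard a good batch. This assay detects these aggregates only above roughly 40 nM, so 10 nM reads as blank however well the protein has aggregated. He needs several hundred nanomolar to 1 µM in the well. If he cannot spare that much, he should use washed MW8/MW8 electrochemiluminescence (MSD), which is over a thousandfold more sensitive. With a whole batch available, he should start at about 500 nM final, with 3.3 ng MW8-terbium and 33 ng MW8-d2 per 20 µl, and read after one hour at room temperature.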